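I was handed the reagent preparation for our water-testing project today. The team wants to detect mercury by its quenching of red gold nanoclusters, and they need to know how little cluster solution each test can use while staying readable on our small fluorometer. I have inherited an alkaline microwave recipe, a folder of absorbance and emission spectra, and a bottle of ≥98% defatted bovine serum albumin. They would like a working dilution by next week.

My first impulse is to make the usual batch and dilute until the signal gets too weak. But that limit depends on quantum yield, and albumin stripped of fatty acids gives somewhat dimmer clusters. I would be building that handicap into every test.

Purity is the largest factor, and mine is already fine. An equally pure grade that was never defatted would help slightly, but six palmitic acid molecules per albumin should give me around a quarter more light. For 40 mg of protein I need 6 × 40 × 256/66,400 = 0.93 mg, or 62 µL at 15 mg/mL in ethanol. I can add it as soon as synthesis ends.

I shouldn't assume my lot responds, so I'll first try 0, 1, 2 and 6 equivalents on fresh aliquots, matched for ethanol and age. I'll rank dilute samples by red emission area per unit absorbance, exciting at 280 nm.

Only then will I set the dilution, allowing for fading by half within about a month. I don't know whether palmitic acid alters mercury quenching, so I'll calibrate with the final formulation.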